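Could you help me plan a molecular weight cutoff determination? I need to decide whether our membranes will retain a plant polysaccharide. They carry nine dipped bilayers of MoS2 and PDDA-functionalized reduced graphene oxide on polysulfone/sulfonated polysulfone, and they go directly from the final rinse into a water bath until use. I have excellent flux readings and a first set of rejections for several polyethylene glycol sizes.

Dry fresh membranes at 60 °C for 10 minutes before they enter the bath, then repeat your measurements. Never-dried coatings can peel from this support, so your present data could reflect bare patches and overstate the cutoff. Avoid complete drying, which ruins the support's permeability. With your nanosheet polycation, expect only about a fifth less flow. Because the adhesion evidence is just visual, look for floating film and confirm that steady-state rejection survives storage. Then read the cutoff as the molecular weight rejected at 90%.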